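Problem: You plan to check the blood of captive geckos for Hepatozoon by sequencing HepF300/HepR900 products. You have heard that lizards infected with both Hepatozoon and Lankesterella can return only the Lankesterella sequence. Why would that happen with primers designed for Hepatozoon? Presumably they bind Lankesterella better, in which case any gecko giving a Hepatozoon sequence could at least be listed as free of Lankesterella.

Explanation: A mixed infection can indeed give a clean trace of the eimeriorinid (Lankesterella or Schellackia) alone. This is known from a few Podarcis co-infections, and its frequency is uncertain. The reason has not been settled. The primers may favor eimeriorinid DNA, or the trace may simply show whichever parasite contributed more template. Under the second explanation, a Hepatozoon read could hide Lankesterella too. In geckos, as in other hosts, do not use the identification of one parasite to exclude the other.

Action: Log each Lankesterella read as "eimeriorinid present, Hepatozoon undetermined". Retest the same extract by melt-curve qPCR with JM4_F/JM5_R, including a blank and a known Hepatozoon positive. Use your own standard to find the Hepatozoon peak, near 81°C. A mixed infection adds a peak about 1–2.5°C higher, which should be confirmed by sequencing. A rising amplification curve is insufficient, because Lankesterella could produce it.

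If you obtain the Hepatozoon peak or sequence, list the gecko as co-infected. If you obtain neither and the controls work, list Hepatozoon as "not detected".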